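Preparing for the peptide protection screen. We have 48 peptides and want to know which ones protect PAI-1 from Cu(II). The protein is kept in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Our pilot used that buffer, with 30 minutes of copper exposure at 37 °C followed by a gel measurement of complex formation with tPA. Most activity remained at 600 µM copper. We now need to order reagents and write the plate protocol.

A hasty protocol would prescribe far too much copper, because the stabilising salt suppresses inactivation. Halving activity takes roughly 150 µM copper in 100 mM ammonium sulfate, but over 1000 µM in 250 mM.

1. Keep stocks cold in high salt to slow latency.
2. Dilute to 100 mM ammonium sulfate just before exposure, so that copper can act. Count any salt in the peptides.
3. Repeat the titration against identically incubated copper-free controls, because recovery of sensitivity needs verifying.
4. Choose the screening dose from this new curve, since the pilot reflects salt protection.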